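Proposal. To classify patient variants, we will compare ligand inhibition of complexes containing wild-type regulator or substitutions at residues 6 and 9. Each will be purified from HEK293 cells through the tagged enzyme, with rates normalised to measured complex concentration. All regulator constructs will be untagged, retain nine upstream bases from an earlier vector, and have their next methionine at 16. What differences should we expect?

Review. Unequal expression would be the common concern, but normalising to purified complex addresses it.

More troubling is that every difference being tested lies between two possible starting points. A remnant ahead of a gene can yield predominantly shortened protein that still assembles, probably through use of the later start. Evidence is limited, but wherever this happens, changes in the skipped segment vanish from the product.

Starting at methionine 16 would make your wild type and variants the same protein. You would see similar, possibly weak, inhibition throughout, and might call harmful variants benign.

Remove the nine bases from the parent construct before mutagenesis, preserving its second residue, and add a deliberate methionine-16 truncation to the panel. Each purified regulator should run as a single band about 1.7 kDa above that control. Compare dose responses with the truncated complex and the enzyme alone. If wild type resembles both, investigate its terminus by mass spectrometry before classifying any variant.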